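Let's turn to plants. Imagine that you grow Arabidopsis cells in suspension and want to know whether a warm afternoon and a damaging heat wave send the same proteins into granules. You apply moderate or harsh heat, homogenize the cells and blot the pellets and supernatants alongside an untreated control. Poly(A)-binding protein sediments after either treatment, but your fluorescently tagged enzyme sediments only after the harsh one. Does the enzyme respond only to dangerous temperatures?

Think about what the enzyme must do to reach that pellet. It has to join a granule, and then it has to hang on while you grind the cell and dilute its contents. After moderate heat, it might manage the first and fail the second. Poly(A)-binding protein cannot settle this, because its grip may be stronger.

So secure the associations while the cells are whole. When treatment ends, divide every flask, untreated ones included. Extract one share directly. Put the other in 1% formaldehyde, chill it on ice for an hour, quench with 0.1 M glycine and wash. After fractionating, undo the crosslinks with 20 minutes at 95°C in sample buffer.

Now divide pellet signal by supernatant signal, always comparing fixed with fixed, and verify that a freely soluble cytosolic protein has not been trapped. Visible foci plus enrichment only after fixation point to recruitment that is real but fragile. This recipe rests on slim evidence from yeast, so expect to adjust it for plant cells, using the microscope as your independent check.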